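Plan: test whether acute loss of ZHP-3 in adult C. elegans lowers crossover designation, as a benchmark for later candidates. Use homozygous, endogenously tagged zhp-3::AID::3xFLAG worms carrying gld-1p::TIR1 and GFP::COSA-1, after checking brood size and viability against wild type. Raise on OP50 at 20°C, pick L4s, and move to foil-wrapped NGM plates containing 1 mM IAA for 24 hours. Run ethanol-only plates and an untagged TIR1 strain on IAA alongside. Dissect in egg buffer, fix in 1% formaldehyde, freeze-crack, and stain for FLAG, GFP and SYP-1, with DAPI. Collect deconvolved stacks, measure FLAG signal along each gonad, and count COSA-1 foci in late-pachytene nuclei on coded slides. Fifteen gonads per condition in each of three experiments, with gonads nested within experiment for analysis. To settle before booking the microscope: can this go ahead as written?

The nuclei I would score in late pachytene were somewhere else when the auxin arrived, so I first want to work out their history. If they had already designated crossovers, persistent COSA-1 foci could hide a real requirement for ZHP-3. However, nuclei advance at roughly one row per hour, and the most advanced cells in an L4 gonad become sperm or move on towards diakinesis. Those in late pachytene 24 hours later should have been at earlier stages when treatment began. Since degradation usually takes only a few hours, they should reach designation already depleted.

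Next I wonder whether some ZHP-3 could escape. Both endogenous copies carry the degron, gld-1p::TIR1 supplies the germline, and 1 mM IAA is an ordinary working dose, protected here from light. Protein bound to the synaptonemal complex might linger, but measuring FLAG along each gonad should reveal a substantial remnant in the region being scored. The opposite risk is that the tag or auxin-independent degradation weakens ZHP-3 beforehand. The brood and viability checks address this, as does seeing whether ethanol-treated worms show the expected six foci per nucleus. The untagged strain covers effects of IAA itself.

Could foci disappear for some reason other than failed designation? Fixation can dim GFP, but antibody staining compensates, and poor antibody penetration should also show in the SYP-1 channel. Failed synapsis would lower counts, but ZHP-3 is not needed for synapsis, and SYP-1 lets me check. Crossover defects can also prolong early pachytene and shrink the scoring region, although DAPI morphology and position should still identify the latest nuclei. Apoptosis removes some nuclei, but it is unlikely to turn a normal count into the near absence of foci I would expect.

I would go ahead as written and book the microscope. I am fairly confident that the risk of a misleading benchmark is low, because the exposure should precede designation and the existing controls cover the plausible alternative explanations.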